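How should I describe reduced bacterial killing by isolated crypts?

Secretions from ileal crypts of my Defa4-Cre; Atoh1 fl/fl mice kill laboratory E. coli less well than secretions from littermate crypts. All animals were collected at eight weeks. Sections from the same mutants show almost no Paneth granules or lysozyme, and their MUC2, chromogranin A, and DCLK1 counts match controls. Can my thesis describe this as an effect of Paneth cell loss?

Yes, that is the natural reading. The time to worry about this cross is when the animals are older. At roughly six months and beyond, expect secretory loss in the small intestine to include goblet and enteroendocrine cells, although the colon keeps its own. A difference in such mice could not be assigned to Paneth cells from genotype alone.

Yours were eight weeks old, and the sections show that the other lineages were present in the very animals you assayed. The onset of the wider loss is poorly defined, but your counts settle the matter for this cohort.

Go ahead with the ordinary analysis. Use equal numbers of crypts per reaction, and calculate the fraction killed as one minus the ratio of colonies with secretions to colonies with buffer alone. Average technical replicates within each mouse, then compare genotypes using mice as the replicates. Put the cell counts beside the killing data and give the age in the legend. You can conclude that Paneth cell depletion reduces crypt antibacterial activity in these young adults.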